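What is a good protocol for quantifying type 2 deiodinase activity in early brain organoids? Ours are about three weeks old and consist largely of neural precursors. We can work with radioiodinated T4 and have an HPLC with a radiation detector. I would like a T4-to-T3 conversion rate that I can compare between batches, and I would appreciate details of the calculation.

Sonicate the organoids before adding tracer, and extract the whole reaction afterward. At this age, medium from intact organoids can contain no detectable labeled T3 even though the enzyme (D2) is active. Precursors may retain their T3, an explanation that remains untested, and deiodinase-3 (D3) could also destroy it.

Treat these conditions as starting points to pilot.

1. Clean up outer-ring-labeled ¹²⁵I-T4 on LH-20 on the day of use.
2. Rinse several pools per batch in cold PBS. Use identical ages, because activity can climb steeply within days.
3. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. Remove a sample for protein measurement, then bring dithiothreitol to 20 mM.
4. In 200 µL of that buffer, mix 50–100 µg protein, about 100,000 cpm tracer, and 1–2 nM T4. **Add 10 nM unlabeled T3**, which competes for D3 and protects the labeled product.
5. Hold samples and tissue-free blanks at 37°C for 1–3 hours.
6. Stop with two volumes of cold methanol, centrifuge, dilute the supernatant with 20 mM ammonium acetate, and inject.
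7. Calculate pmol/mg/h as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). Doubling corrects for label released as iodide. Average the pools to obtain one value per batch.

Confirm that product rises linearly with time and protein and that less than 20% of the T4 is consumed. Labeled iodide and T3 should increase about equally. Raise the unlabeled T3 if you see T2 or reverse T3. Tracer conversion should be suppressed by 100 nM unlabeled T4 and largely survive 1 mM propylthiouracil.

Compare batches only at the same T4 concentration, and report the result as enzyme capacity, since it does not give the rate of hormone production in living cells.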